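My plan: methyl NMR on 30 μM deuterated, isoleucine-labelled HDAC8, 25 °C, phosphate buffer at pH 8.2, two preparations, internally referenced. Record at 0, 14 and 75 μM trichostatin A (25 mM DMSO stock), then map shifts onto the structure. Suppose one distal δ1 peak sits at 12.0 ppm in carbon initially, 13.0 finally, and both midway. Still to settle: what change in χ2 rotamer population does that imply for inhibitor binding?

Your middle point is informative. With 14 μM of a tight inhibitor and 30 μM enzyme, nearly all the ligand is bound, giving about 45% occupancy. Two peaks there indicate slow exchange between free and bound protein, well below the roughly 1,000 per second corresponding to a 1 ppm carbon separation. At 75 μM, about 45 μM remains free, far above a submicromolar Kd, so the endpoint is effectively saturated. Rotamers interconvert much faster, so each peak reports its own state's average.

DMSO could perturb the enzyme, but you add only 0.06% midway and 0.3% finally. Weak solvent binding should produce a small, progressive drift. It would hardly give two fixed peaks 1 ppm apart whose intensities follow inhibitor stoichiometry, so I would dismiss it.

Shift contributions unrelated to χ2 also deserve a thought. Deuterium isotope offsets of several tenths of a ppm affect the absolute populations but cancel in the difference. A distal methyl should feel little direct ring current from the inhibitor. A neighbouring aromatic could move, but supplying the whole 1 ppm would also shift the proton by a comparable amount, which you would readily see.

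Using the usual trans/gauche-minus calibration, the gauche-minus fraction is approximately (14.8 − δ)/5.5. That gives about 51% free and 33% bound, so binding implies a shift of roughly 18 percentage points from gauche-minus to trans, with trans rising from about 49% to 67%. The difference is more reliable than either absolute value.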